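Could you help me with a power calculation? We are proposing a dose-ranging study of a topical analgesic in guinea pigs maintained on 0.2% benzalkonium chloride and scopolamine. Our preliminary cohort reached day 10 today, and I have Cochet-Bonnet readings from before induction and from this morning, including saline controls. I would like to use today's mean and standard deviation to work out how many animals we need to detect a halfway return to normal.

Wait for day 21 before calculating. At day 10 these corneas are injured and almost insensitive, so you would be powering for recovery from numbness. The hypersensitivity you want to treat appears later on the same regimen.

1. Keep dosing, under veterinary oversight and with humane endpoints for worsening ulcers.
2. On day 21, find the longest filament giving blinks on two of three touches, descending from 60 mm by 5 mm.
3. Confirm that lengths exceed control values, dryness persists, and edema and ulcers have mostly gone. This schedule is only lightly documented, so review welfare and remeasure later if necessary.
4. Average each animal's eyes. Let s be the standard deviation among induced animals, and d half the difference between induced and control means. For 80% power at a two-sided 5% level, you need about 16s²/d² animals per group, before allowing for losses and multiple comparisons.
5. Budget for induction through day 35, with treatment starting on day 22 and a concurrent vehicle arm. Include slit-lamp examinations to distinguish relief from renewed injury.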